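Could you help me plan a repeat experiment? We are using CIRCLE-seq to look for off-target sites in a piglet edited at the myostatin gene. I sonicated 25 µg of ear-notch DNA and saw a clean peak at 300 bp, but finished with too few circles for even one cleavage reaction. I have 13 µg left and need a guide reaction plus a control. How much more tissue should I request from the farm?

Hold that request and try enzymatic fragmentation first. Sonicated DNA can be the right size yet yield few circles, and enzymes may recover several times more.

Exchange your DNA into EDTA-free buffer so the enzymes can work. Digest 4 µg to about 300 bp, setting the time on similarly extracted spare DNA, then make circles as before. Divide their mass by the input. Your two reactions need 500 ng altogether, so roughly 4% recovery would make 13 µg sufficient. The gain is not well established across laboratories, so call the farm if your pilot falls short.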